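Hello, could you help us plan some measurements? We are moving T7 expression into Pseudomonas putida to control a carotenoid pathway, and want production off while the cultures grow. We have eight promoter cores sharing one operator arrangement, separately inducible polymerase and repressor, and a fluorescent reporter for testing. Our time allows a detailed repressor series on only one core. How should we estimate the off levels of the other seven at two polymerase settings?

The usual approach is to fit one repression curve and reuse its bottom value, but that underestimates leak from stronger cores. In E. coli, the floor above background is proportional to drive, x = T/K_A, where T is polymerase and K_A characterizes the core. I would test this model in your host:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

First calibrate T and repressor R with reporters in their cassettes. Measure all eight constructs without polymerase, adding any host transcription to their background β.

Next, titrate polymerase on one unrepressed core to fit α, β, K_A and m. Obtain the other K_A values at subsaturating polymerase.

Run your repressor series at fairly strong drive, reaching a plateau while R still rises. This gives K_R, n and δ = (floor − β)/x. Each predicted off level is β + δx.

I cannot promise this empirical relationship holds in P. putida. Check fully repressed output for a very different core and both polymerase settings. If floor minus β against x forms one line through the origin, use the predictions.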